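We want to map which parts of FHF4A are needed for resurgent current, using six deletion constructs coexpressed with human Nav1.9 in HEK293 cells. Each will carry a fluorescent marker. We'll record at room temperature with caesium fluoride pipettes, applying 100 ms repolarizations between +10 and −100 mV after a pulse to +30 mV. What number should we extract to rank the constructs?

Start by asking what else could produce your signal. When wanted and unwanted processes read alike, their sum flatters the wanted one. In plant sugar engineering, a probe stops binding when a chain is correctly modified, but also when the chain lacks its end sugar, so a poor enzyme can look excellent.

Your equivalent is a current that Nav1.9 produces without any FHF. It climbs for tens of milliseconds and stays on, probably as window current. A whole-step maximum could make a dead construct look functional, hiding the very region you seek.

Rank by the fast hump, since that is the FHF-mediated resurgence, cresting about 2 ms after repolarization. Overlay normalized traces from full-length FHF4A and no-FHF cells. Choose one interval for all constructs, beginning at 4 ms, or earlier if control tails allow, and closing before the slow climb. Divide its largest leak-subtracted current by the peak transient near −30 mV. Don't deduct the end-of-step current, which could erase a weak construct's real activity.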